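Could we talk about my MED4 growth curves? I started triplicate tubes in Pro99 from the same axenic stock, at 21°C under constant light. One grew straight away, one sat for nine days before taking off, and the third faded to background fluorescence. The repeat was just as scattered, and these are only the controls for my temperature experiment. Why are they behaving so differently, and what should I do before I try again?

The likeliest cause is that your tubes start near the density below which axenic MED4 can't cope with hydrogen peroxide. It lacks catalase, so small differences in peroxide or inoculum can decide whether a tube grows, stalls or dies. Here is what I'd address, in order:

1. Protect the inoculum. Start at around five to ten million cells per mL, from a well-mixed, mid-exponential culture. Add 1 mM filter-sterilised sodium pyruvate to scavenge peroxide, store medium in the dark, and leave out HEPES, which generates peroxide in the light.

2. Rule out dirty tubes. Traces of detergent or metals produce just this kind of scatter. Soak tubes and caps overnight in 10% HCl, rinse thoroughly with ultrapure water, and autoclave the tubes filled with it.

3. Even out light and temperature. Measure both at each rack position, as 21°C is already on the cool side for MED4 and cold makes light stress worse. Aim for 20 to 40 µmol photons/m²/s initially. If the stock grew on a day/night cycle, acclimate it to constant light first.

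One two-week trial should tell these apart. Set up four tubes each of your usual method, the same with pyruvate, a tenfold larger inoculum, and your usual method in new sterile plastic tubes. Randomise and record their positions, and read fluorescence at the same time daily. Rescue by pyruvate points to peroxide, especially if the larger inoculum also works. Rescue by plastic implicates the glassware, while failures that follow position implicate the incubator. If everything stays erratic, change the seawater batch and get a fresh stock.

Run purity broths on the stock and the fastest tube too, because a contaminant that removes peroxide could explain your best grower, and pyruvate would feed it.

Start the real experiment once growth rates agree across three successive transfers. Keep starting density and pyruvate identical at every temperature, since peroxide stress narrows the temperature range Prochlorococcus tolerates.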